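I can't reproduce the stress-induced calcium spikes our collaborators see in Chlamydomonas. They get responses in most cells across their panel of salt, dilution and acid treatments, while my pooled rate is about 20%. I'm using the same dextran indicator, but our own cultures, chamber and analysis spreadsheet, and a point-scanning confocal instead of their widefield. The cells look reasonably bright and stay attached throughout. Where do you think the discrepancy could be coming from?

My best bet is slower solution exchange in your chamber, since these responses depend on abrupt stimuli. First split your results by treatment, then check these in turn.

1. Time the exchange with fluorescein, and match theirs by shortening tubing or reducing chamber volume. Dilution may need to approach pure water.
2. Slow scanning can miss brief spikes. Open the pinhole, lower the laser power and aim for 5 to 10 frames per second.
3. Your spreadsheet may score differently. Small Oregon Green spikes need a threshold near 3%, noise permitting. Swapping raw movies is the quickest way to separate analysis from experiment.
4. Cultures or buffers may differ, so match strain, growth stage and especially external calcium. Wall-deficient strains may respond to salt but not dilution, while walled ones may respond poorly to salt. The wall's role is unproven, so test their strain alongside yours.

Brightness could be chlorophyll or compartmentalised dye, so check unloaded cells and look for even cytosolic loading. If the gap persists, take your cells and chamber to their microscope.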